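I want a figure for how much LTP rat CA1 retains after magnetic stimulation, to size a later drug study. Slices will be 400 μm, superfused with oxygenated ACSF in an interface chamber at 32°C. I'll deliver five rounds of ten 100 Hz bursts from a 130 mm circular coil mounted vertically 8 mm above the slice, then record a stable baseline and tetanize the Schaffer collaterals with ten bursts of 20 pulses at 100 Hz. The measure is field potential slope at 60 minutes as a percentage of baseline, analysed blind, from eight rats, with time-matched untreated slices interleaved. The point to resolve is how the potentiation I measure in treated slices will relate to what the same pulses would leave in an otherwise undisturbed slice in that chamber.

I start with the field potential slope, which reflects synaptic current but also depends on tissue health, electrode position and the fluid film over the slice. If the pulses did nothing, I would expect treated slices to potentiate like untreated ones, unless the coil itself disturbed them.

Could positioning it do that? An interface slice is sensitive to drying, temperature and knocks, and the untreated slices won't share that handling. But a vertical coil presents only its edge, touches nothing and sits across an 8 mm gap. To change LTP an hour after a later tetanus, it would have to cause lasting injury or plasticity. With humidified gas flow maintained, I think that unlikely, and movement or drying would probably show up as an unstable baseline. Brief warming during the bursts should likewise be limited by the gap and the temperature-controlled superfusion.

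I also wonder whether the pulses could potentiate the synapses before recording begins. They could, and the later baseline would absorb that gain, so smaller LTP might mean occlusion instead of damage. That limits what I can say about mechanism or total strengthening, but the same thing would happen in an undisturbed slice given those pulses.

I therefore expect the measured potentiation to match, within ordinary slice variation, what the pulses alone would leave, with no correction for coil placement. I would size the drug study on the treated mean and between-rat variability, expressing retention as (treated − 100)/(untreated − 100) and describing it as further LTP inducible after magnetic stimulation.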